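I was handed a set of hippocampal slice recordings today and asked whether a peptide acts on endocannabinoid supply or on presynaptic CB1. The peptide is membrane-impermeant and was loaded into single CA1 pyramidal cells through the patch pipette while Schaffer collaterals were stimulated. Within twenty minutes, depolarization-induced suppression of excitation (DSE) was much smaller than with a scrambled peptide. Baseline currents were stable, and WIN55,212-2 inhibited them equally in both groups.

My first question is whether the normal WIN response could be concealing damaged receptors. That worry arises when a treatment reaches the terminals, as with a drug in the medium. A strong agonist can then keep its whole curve, probably thanks to receptor reserve, and I would need 2-AG and THC to expose the loss. Findings on that are inconsistent, so I would check it in whichever preparation had been exposed.

Here, though, the peptide was confined to the postsynaptic cell for a matter of minutes. The receptors sit on axons of other neurons, which never encountered it. There is no credible route to hidden CB1 impairment, and extra agonist curves would not change my reading.

I will analyze the recordings as usual. For each cell, I will express DSE and WIN inhibition as percent reductions from baseline, then compare the active and scrambled groups. My report will place the effect on the postsynaptic supply side, noting that these data do not separate endocannabinoid synthesis from release.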